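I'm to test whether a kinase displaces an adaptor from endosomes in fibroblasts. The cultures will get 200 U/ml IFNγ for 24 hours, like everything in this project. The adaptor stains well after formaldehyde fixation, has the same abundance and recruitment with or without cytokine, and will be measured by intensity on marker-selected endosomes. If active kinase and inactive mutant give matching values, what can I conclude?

This would be a negative result from a single strong stimulus, and a system pushed to its limit can absorb considerable inhibition without showing it. With interferon-induced GTPases, this very dose can conceal a kinase's effect on vacuole loading, probably by providing surplus target.

For that to happen, though, the cytokine has to drive the supply or recruitment of the protein. It drives neither for my adaptor, so lowering the dose would only give me the same starting point again.

I'll keep the single dose and estimate the difference across independent experiments. If the values match within a narrow confidence interval, I'll conclude that the kinase doesn't appreciably reduce adaptor recruitment under these conditions.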